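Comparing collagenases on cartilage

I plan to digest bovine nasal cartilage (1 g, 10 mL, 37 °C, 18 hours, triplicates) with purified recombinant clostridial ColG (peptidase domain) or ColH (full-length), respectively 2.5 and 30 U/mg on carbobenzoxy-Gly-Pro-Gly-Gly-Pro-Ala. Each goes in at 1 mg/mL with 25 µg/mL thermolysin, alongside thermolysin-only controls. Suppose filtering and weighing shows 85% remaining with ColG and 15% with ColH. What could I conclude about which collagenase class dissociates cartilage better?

The weighed residue begins as water, aggrecan and a network of mainly type II collagen fibrils. Thermolysin can release aggrecan fragments into the filtrate but largely spares the triple helix, so the network stays on the filter until a collagenase cuts it. Thermolysin then helps degrade the unwound pieces.

At filtration, retained water adds weight, while fine undigested fragments may escape. Either could shift the result, but with consistent handling neither plausibly explains a 70-point gap. Proteoglycan loss is covered by the thermolysin-only controls.

The decisive step is the first cut in the fibril. ColG needs its N-terminal activator domain, working with the peptidase domain, to unwind and digest triple-helical collagen, and its collagen-binding domains help it engage insoluble fibrils. The isolated peptidase domain lacks both. It still cleaves a short synthetic peptide, so 2.5 U/mg shows a working active site without demonstrating collagenolysis. Full-length ColH retains its accessory domains. This difference could account for the entire gap. Matching peptide units would not repair it, particularly since class II enzymes naturally cleave such peptides faster.

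The result would therefore show only that full-length ColH with thermolysin dissociates this cartilage better than the ColG fragment with thermolysin. It cannot rank the classes. The 85% residue will probably be close to the thermolysin-only value, with collagen largely left behind. A class comparison needs full-length ColG and ColH, both checked on native fibrillar collagen and compared over matched molar doses, ideally measuring dry residue and released hydroxyproline.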